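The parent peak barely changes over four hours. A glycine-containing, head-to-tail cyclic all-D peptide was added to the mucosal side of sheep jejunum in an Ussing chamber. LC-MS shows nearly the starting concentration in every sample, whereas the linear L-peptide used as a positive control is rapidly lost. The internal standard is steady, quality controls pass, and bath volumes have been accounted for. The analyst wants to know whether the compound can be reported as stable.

Report the peptide as stable for four hours under the conditions tested. The loss of the control supports that the tissue was enzymatically active, and the analytical checks give no reason to distrust the flat profile.

High survival would be more surprising for an all-D chain ending in unblocked glycine. Because that residue lacks a D form, enzymes on the mucosa can still trim it, and the half-life may be only around double that of the matching L-peptide. Reports on this differ among laboratories, so such chains need their own time course to check it.

This compound, however, is cyclized head to tail. Its glycines lie within a ring, which offers no free terminus to trim. There is no basis for applying a twofold estimate or redesigning the assay around heavy losses.

Finish with the ordinary calculation. Divide each concentration by its time-zero value, and give the mean percentage remaining and its spread across replicates. State the tissue area and bath volume. Describe the half-life as longer than four hours, since an almost level line cannot support a precise figure.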